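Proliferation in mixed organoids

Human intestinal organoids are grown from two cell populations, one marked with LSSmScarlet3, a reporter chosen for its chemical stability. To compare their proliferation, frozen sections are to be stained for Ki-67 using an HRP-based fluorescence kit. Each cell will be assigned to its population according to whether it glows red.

Leave out the kit's peroxidase block, and preferably detect Ki-67 with a far-red fluorophore-conjugated secondary, which requires no peroxide. Resistance to acid and denaturants does not imply resistance to H₂O₂. Even the mild block, 0.3% for 15 minutes at room temperature, can abolish LSSmScarlet3 fluorescence, so marked cells would be assigned to the unmarked population. No safe concentration has been established. Before staining the full set, photograph one section before and after the whole procedure at identical settings, and confirm that its faint red cells are still detectable.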